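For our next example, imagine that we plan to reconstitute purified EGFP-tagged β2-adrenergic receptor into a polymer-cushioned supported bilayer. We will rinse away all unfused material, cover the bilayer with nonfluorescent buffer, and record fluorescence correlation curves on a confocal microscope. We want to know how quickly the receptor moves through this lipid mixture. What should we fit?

Begin by asking where the light can come from. In a living cell expressing this receptor, the focus also catches fluorescent material moving through the interior. That gives a decay around a millisecond, which is easily mistaken for blinking and needs its own 3D diffusion term.

Now look at our sample. We have one rinsed bilayer under dark buffer, so nothing fluorescent lies outside the membrane plane. A 3D term would have nothing to describe, and its extra parameters would only make our answer less precise.

We therefore write the ordinary membrane model:

G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞

N is the apparent number of particles, T and τT describe EGFP's microsecond dark state, τD is the diffusion time, and G∞ is the baseline. Calibrate the lateral focal radius w with a standard dye, focus on the bilayer, and inspect the weighted residuals as you always would. Then report D = w²/(4τD) from this fit, with one 2D component and photophysics.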